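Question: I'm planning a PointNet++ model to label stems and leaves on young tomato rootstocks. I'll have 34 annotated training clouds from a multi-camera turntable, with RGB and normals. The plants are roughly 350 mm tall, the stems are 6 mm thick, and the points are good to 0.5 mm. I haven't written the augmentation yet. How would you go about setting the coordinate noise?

Best answer: You have a model big enough to memorise its few examples, and two physical measurements that seem to bracket the sensible noise. But training data don't have to look plausible to be useful. Noise that preserves every structure probably also preserves the option of recalling where each one sits.

Anything between your sensor error and your stem thickness is below 2% of height. Tune only there and you are likely to get a small gain at best, and mistake it for the limit.

With colour and normals available, jitter of 4-11% of height can add about 15 points of stem F1. That's roughly 14-39 mm, and your plants will look like fog. The evidence is narrow, and other augmentations may shrink the gain, so measure it yourself.

Normalise to unit height and compute normals before adding any noise. On each training load, perturb every coordinate with independent Gaussian noise, with clipping disabled. Leave everything else alone, including evaluation clouds. Try σ = 0, 0.02, 0.04, 0.08 and 0.12, then higher if scores are still rising, and pick from the plateau in seed-averaged validation stem F1.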